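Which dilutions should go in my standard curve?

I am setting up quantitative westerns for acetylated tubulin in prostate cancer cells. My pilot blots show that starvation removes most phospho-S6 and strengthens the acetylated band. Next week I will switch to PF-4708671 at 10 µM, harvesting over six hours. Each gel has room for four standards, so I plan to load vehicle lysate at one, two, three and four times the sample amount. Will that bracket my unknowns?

Best answer: Probably not, because your treated samples are likely to fall below the lowest standard.

Starvation inactivates S6K1 and strips its Thr389 phosphate. PF-4708671 blocks catalysis while that phosphate accumulates. The dephosphorylated, cytoplasmic form is thought to support tubulin acetylation, so expect the drug to weaken your band over time, much as S6K1 depletion does. Your starvation pilot points the wrong way.

Start with standards at 0.125, 0.5, 1 and 2 times the sample load, and confirm that both tubulin antibodies respond linearly. Read each signal from its curve, then calculate fold change as (acetylated/total tubulin with drug) ÷ (acetylated/total tubulin with time-matched vehicle). Dilute any starved control into range.

Also blot phospho-S6, phospho-Thr389 and their total proteins. Falling phospho-S6 confirms inhibition even as phospho-Thr389 climbs.

The evidence for this decrease is narrow, its mechanism is unproven, and no typical size is known. Run your last time point beside vehicle first, and adjust the standards to what you see.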